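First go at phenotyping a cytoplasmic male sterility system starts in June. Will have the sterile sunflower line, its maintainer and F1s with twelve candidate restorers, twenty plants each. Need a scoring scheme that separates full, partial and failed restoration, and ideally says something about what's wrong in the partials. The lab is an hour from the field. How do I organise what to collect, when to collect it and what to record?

I'd score each plant on shedding, pollen staining and selfed seed set.

1. Tag plants at budding. From spare heads, fix florets of several ages in FAA, sectioning only partial families and controls later to see when the tapetum or microspores fail.
2. Bag the scoring heads before opening.
3. On two mornings, record anther extrusion, shedding (none, sparse or abundant) and temperature, which can affect restoration.
4. Collect five florets per plant just before they open, straight into Carnoy's fixative so the drive won't matter. Count 300 grains with Alexander's stain.
5. At maturity, count filled and empty seeds.

Provisionally, call plants full at 80% stained pollen with maintainer-like shedding, failed below 5%, and otherwise partial. Treat seed set as supporting evidence, since self-incompatibility lowers it. Report class counts per cross, because a fertile and sterile mixture suggests a heterozygous restorer.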